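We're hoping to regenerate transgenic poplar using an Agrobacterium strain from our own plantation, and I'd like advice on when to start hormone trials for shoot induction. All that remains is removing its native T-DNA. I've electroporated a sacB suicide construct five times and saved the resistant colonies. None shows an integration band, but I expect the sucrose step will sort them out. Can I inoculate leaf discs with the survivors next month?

Resistant colonies need not be integrants, and some Agrobacterium strains give no suicide-vector crossovers at all. Your survivors would probably retain their T-DNA, whose hormone genes would confound the trials. Secure the deletion first, using a replicating donor to extend the opportunity for recombination.

After checking the parent's antibiotic sensitivities, assemble a borderless pVS1 plasmid with 1 kb arms flanking the whole T-DNA. Spectinomycin resistance and sfGFP belong between the arms, within direct FRT repeats. The backbone carries sacB, eforRed and another resistance marker.

Electroporate, initially selecting on 100 µg/mL spectinomycin for three days at 28°C. Culture roughly eight transformants separately overnight without drugs to allow plasmid loss, then plate on M9 containing spectinomycin and 10% sucrose. Restreak green colonies, rejecting any that redden, since red means retained backbone. Verify with primers outside both arms.

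Remove the cassette using an unstable Flp plasmid, cure that plasmid, and sequence the genome. Begin hormone trials once the strain delivers a reporter and, unlike its parent, forms no galls. This approach is little tested, so schedule from your first verified clone.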